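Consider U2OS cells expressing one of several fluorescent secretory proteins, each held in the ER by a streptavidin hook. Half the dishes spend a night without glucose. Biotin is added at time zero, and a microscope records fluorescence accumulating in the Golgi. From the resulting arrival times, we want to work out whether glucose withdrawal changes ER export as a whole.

Each molecule must be freed before travelling, so mean arrival time is T = R + E, where R covers biotin uptake and unhooking, and E covers transport. Starvation gives ΔT = ΔR + ΔE. Every hooked cargo contains ΔR, so all can lag even when ΔE is zero.

We must therefore change R, using ligand-dispersed mutant FKBP aggregates, and eliminate R, by measuring how quickly endogenously tagged ERGIC-53 accumulates in new peripheral puncta. General slowing predicts a slowdown in all three assays. A delay confined to hooked reporters supports only a cargo-specific or assay-specific effect.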